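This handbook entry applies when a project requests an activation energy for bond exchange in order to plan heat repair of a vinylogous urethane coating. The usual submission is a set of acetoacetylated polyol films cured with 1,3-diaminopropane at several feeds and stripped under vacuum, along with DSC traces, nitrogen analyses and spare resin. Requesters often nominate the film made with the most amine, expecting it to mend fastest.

Settle the feed ratio before measuring kinetics, because the richest film may be poorly crosslinked and show no detectable exchange.

1. Add three to the number of atoms between the diamine's nitrogens. This gives the ring it could form when attached at one end. Diaminopropane gives six and, in excess, apparently closes onto its own enamine. The resulting aminal survives stripping and consumes a site without joining chains. Suspect other 1,3- and 1,2-diamines by analogy.

2. Use a longer spacer if the project allows. Otherwise, start at 1.0–1.2 amines per acetoacetate and sample closely from 1 to 2.5, since Tg should peak and then fall. Include a long diamine control, which should plateau.

3. Compare infrared spectra before and after stripping. Enamine bands near 1649 and 1597 cm⁻¹ should replace those at 1739 and 1714 cm⁻¹. A returning 1739 band with another near 1238 cm⁻¹ suggests aminal, whereas unreacted acetoacetate also shows the 1714 ketone band.

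4. Note the glass transition's width. It can be unusually broad, so a midpoint alone describes softening poorly.

5. Verify crosslinking by swelling or rubbery modulus. Rings retain nitrogen, so a stoichiometric analysis does not establish a complete network.

6. Run fast scanning calorimetry on the chosen film. Cool at 0.005–0.1 K/s, heat at several rates within 50–1000 K/s, and look for a second endotherm above the glass transition. This exchange signal can vanish at large excess. If it is missing, report no exchange barrier.

7. For each event, plot ln(β/T²) against 1/T, with β the heating rate and T the event temperature in kelvin. Multiply the slope by −R to obtain Ea. Keep the events separate, because the glass transition's value can be roughly three times that of exchange.

Treat the aminal as probable and the feed limits as approximate, since support is indirect and limited to one polymer.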